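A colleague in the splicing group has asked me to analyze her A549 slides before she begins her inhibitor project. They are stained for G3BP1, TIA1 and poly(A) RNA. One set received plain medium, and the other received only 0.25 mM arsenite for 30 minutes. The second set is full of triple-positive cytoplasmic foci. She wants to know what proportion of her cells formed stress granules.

I would question these markers if the foci had followed a drug affecting splicing, transcription or export, since lookalike puncta and hidden suppression would then be possible. These cells saw only arsenite, the standard inducer of canonical stress granules, so I can take the staining at face value.

I'll segment the cells, fix one threshold for both sets, and count those with cytoplasmic foci while blinded to treatment. She will get the percentage of stress granule-positive cells per replicate, alongside the untreated baseline.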